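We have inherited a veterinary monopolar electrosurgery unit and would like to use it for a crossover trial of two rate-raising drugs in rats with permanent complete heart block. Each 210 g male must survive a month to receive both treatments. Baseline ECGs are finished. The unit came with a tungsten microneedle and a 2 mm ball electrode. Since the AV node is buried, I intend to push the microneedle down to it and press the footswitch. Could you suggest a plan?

Set both accessories aside. An embedded, powered needle tends to stick and rip the myocardium as it leaves, often fatally, while a 2 mm tip usually catches the aorta. Lasting block needs no puncture.

Fit a 0.8 mm wire with a rounded, polished end. Lay it against the myocardium between the aortic root and its fat pad, clear of the aorta, and coagulate at 20 W for 5 seconds. Experience elsewhere is mixed, so pilot this on your unit, checking survival and ECG block through four weeks before starting the crossover.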